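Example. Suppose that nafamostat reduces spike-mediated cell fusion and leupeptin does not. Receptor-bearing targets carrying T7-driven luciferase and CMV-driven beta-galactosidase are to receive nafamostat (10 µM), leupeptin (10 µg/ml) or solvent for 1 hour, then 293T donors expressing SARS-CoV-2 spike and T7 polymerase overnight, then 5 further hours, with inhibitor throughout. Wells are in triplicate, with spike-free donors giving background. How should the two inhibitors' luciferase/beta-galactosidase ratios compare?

Let's start with what this kind of assay was built on: readily transfected cell lines whose viral envelope protein drives fusion at the cell surface. It relies on polymerase and template staying apart until cytoplasms mix, on cells surviving long enough to make luciferase, and on the normaliser being largely independent of fusion. We have those properties here. Spike reaches the 293T surface and fuses at neutral pH, and the targets make beta-galactosidase whether or not they fuse.

We also need the drugs to leave the reporter alone. Could they suppress T7 transcription and mimic a fusion block? Nafamostat is cationic, so some nucleic acid binding is conceivable, and beta-galactosidase wouldn't correct for a T7-specific effect. But to mislead us, enough drug would have to reach the cytoplasm to cut transcription substantially. Both compounds are charged protease inhibitors that enter cells modestly, and T7 polymerase needs no proteolytic activation. A large effect at these doses is unlikely.

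Could the long exposure distort the denominator? We would need substantial toxicity or loss of targets, but these are ordinary, generally tolerated concentrations. Modest losses would lower both reporters and largely cancel, while serious ones would show in the raw beta-galactosidase values.

So, after subtracting the spike-free background, we expect nafamostat to give a clearly lower luciferase/beta-galactosidase ratio than leupeptin, which should sit near the solvent value. Nafamostat needn't bring the signal down to background, since some fusion can proceed without the proteases it blocks.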